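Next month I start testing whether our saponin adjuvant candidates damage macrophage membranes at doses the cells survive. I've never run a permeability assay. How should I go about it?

Use an impermeant dye during exposure to detect damage, and measure survival separately the next day. Macrophages can reseal, so dye uptake alone doesn't mean death.

Seed about 30,000 cells per well in two black, clear-bottom 96-well plates the day before. Try twofold dilutions from 100 to about 0.1 µg/ml in triplicate. Include vehicle, cell-free blanks, 0.1% Triton X-100 for complete permeabilization, and Quil-A or QS-21 as a reference. Keep serum and cell density constant, because saponins bind cholesterol and both shift potency.

On the first plate, add 0.5 µM SYTOX Green in phenol red-free medium, take a baseline, then add saponin and read every five minutes for an hour at 37 °C. Imaging with Hoechst is best, since a plate reader can't distinguish a few dead cells from many slightly leaky ones. Score nuclear signal, as macrophages also take dye into vesicles.

Treat the second plate identically without dyes, wash, and measure resazurin reduction and cell number at 24 hours. You want doses where many cells admit dye but survival stays around 90% of vehicle or better.

Calcium-dependent repair may close wounds before much dye enters, so retest negative doses for 15 minutes in calcium-free buffer with 2 mM EGTA, alongside EGTA alone. Extra uptake suggests hidden damage, though EGTA may also sensitize cells.

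To confirm resealing, wash SYTOX-loaded cells, allow 30 to 60 minutes in calcium-containing medium, then add propidium iodide. Green cells that exclude it have repaired. Pilot the reference saponin first, because the window can be narrow.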